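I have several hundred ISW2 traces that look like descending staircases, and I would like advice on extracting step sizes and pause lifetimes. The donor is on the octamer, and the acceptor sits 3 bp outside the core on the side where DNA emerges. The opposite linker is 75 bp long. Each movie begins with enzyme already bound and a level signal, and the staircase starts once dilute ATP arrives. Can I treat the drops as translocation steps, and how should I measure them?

FRET reports the distance between two dyes, so it tracks normal sliding only when the label lets the DNA move and binding is accounted for. Both conditions are in doubt when an internal dye is pulled into the core from the entry side. That dye may hinder sliding and make the DNA slip back, which is why such substrates are compared with unlabelled ones on a native sliding gel. In that arrangement, enzyme without ATP can also give roughly half the rise, with resets just as often.

Your acceptor is on the emerging DNA and is carried away from the core. Your entry linker is long, and the bound enzyme gives a level signal until ATP arrives. The ordinary staircase analysis therefore applies.

1. Keep molecules with one donor and one acceptor, and analyse a single octamer labelling class.
2. Correct for background, donor leakage and detection efficiency. Calculate FRET as acceptor intensity divided by the sum of donor and acceptor intensities.
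3. Remove blinks and cut each trace at bleaching, so that a dark acceptor is never scored as a step.
4. Locate plateaus with a change-point fit, using the same settings throughout.
5. Build a calibration curve from nucleosomes with the acceptor at known distances outside the core, with enzyme bound and no ATP.
6. Convert plateau values to base pairs and subtract successive positions to obtain step sizes. Stop where the calibration flattens at low FRET.
7. Fit the distribution of durations for each pause, and repeat at several ATP concentrations. Pauses limited by ATP binding should shorten as ATP increases.

You can report the drops as translocation steps within the calibrated range. Obstruction by entry dyes rests on limited evidence, with mixed findings between labs, so test it on a gel if a later design sends the dye inward.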